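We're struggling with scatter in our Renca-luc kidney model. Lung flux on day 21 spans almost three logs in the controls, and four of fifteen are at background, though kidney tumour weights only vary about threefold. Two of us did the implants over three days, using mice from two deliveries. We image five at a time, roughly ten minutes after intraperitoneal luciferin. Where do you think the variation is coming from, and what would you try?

My best bet is imaging noise on top of real variation in metastasis. Spontaneous lung burden can vary tenfold or more despite similar primaries, but I wouldn't trust three logs until you've checked the lungs themselves.

1. Luciferin delivery and timing come first. A missed intraperitoneal dose can look negative, and ten minutes may be before the peak. Check the kidney signal in your four negatives: if it's also dim for the tumour weight, suspect dosing. Give 150 mg/kg subcutaneously, image every two or three minutes for about 25 minutes and use each mouse's peak.

2. The optics may be misleading you. A bright kidney or neighbouring mouse spills light into the chest region and shortens autoexposure, hiding weak signals. Shave the chest, shield the abdomen, use dividers and expose the thorax separately.

3. Implantation may differ. Leakage, vascular injection or ageing cell suspensions can change spread without greatly changing primary weight. Plot log flux by operator, day and delivery, though fifteen mice will only reveal large effects. Standardise depth and volume, inject slowly, use cells within an hour and image the next day for accidental lung seeding.

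4. Reporter expression may be falling, since BALB/c mice can select against luciferase. Nodules that stay dark in luciferin ex vivo point to this. Return to a verified early stock, or use parental Renca with histology.

The quickest way to separate these is to compare flux with nodule counts or histological tumour area, using saved lungs if you have them. Tumour-filled lungs with low flux mean a measurement or reporter problem, while clean lungs mean those mice really had little spread.

Next time, balance operator, day and delivery across groups, analyse log values and make terminal lung burden the primary endpoint. If the true scatter still demands impractical numbers, about 100,000 cells by tail vein gives more consistent lung disease, provided you don't need to study escape from the kidney.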